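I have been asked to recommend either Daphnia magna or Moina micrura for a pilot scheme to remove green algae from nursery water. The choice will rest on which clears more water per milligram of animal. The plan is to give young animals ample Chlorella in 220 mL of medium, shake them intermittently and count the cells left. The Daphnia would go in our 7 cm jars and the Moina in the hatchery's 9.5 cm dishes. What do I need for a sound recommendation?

My ranking depends on the rates being comparable, so I should work out the depths first. That volume stands about 5.7 cm deep in a jar and 3.1 cm deep in a dish. Both species swim and clear algae more slowly in taller, narrower water at equal volume. I would be handicapping the Daphnia and might recommend Moina on the strength of its dish. Matching oxygen readings and grazer-free counts would not reassure me, because the effect occurs even when those agree.

The most useful thing I can do is put both species in one kind of vessel. My steps will be these.

1. I will borrow enough dishes for both species and use the same fill, food, light and shaking. If dishes are scarce, I will run several batches with both species in each.
2. I will include grazer-free dishes and calculate clearance as V × ln(C/G)/(M × t). Here V is volume, C and G are final algal densities without and with grazers, M is animal dry mass, and t is time.
3. If the jars have to be used, I will first write down the smallest difference in clearance that could alter my recommendation.
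4. For each species, I will then run jars and dishes simultaneously, starting with six grazed and six grazer-free vessels of each kind. Animal size and density, food, light and mixing will match.
5. I will calculate a confidence interval for the difference between vessels. If it excludes differences as large as my limit, either vessel will do. If the difference matters, I will keep one vessel or test both species in both, with geometry as a factor. If I cannot tell, I will add replicates.

I will request the dishes today and report the ranking with the diameter, depth and mixing under which it was measured.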